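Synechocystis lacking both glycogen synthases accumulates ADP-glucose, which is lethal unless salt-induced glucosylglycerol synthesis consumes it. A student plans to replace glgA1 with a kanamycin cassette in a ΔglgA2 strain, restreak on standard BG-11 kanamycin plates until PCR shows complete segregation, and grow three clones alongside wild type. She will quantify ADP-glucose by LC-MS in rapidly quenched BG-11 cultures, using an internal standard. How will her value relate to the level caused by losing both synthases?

Rapid quenching and an internal standard should give her an accurate measurement of the cells she harvests. The difficulty is which cells survive to be harvested.

Kanamycin drives replacement of glgA1 across the many chromosome copies, while the BG-11 plates impose a second selection. They contain only about 20 mM sodium, far below the few hundred millimolar salt that induces substantial glucosylglycerol synthesis. As the last glgA1 copies disappear, ADP-glucose loses its outlet and the cells die. Restreaking will therefore either leave wild-type copies in place or enrich suppressors, most plausibly those with reduced GlgC expression or activity. Suppressors may be rare, but demanding complete segregation makes them the expected survivors. PCR at glgA1 will look perfect, and three clones could agree because all passed through the same selection.

If she obtains segregated clones, her value will probably greatly underestimate the accumulation caused by losing both synthases. It could be near wild type or even undetectable, and would describe a suppressed strain.

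She should transform, segregate and maintain the mutant with salt, roughly 0.5 M NaCl after acclimation, then wash it into standard BG-11 and sample over the following hours, before viability falls. Wild type should undergo the same shift, since the osmotic drop itself perturbs metabolites. Alternatively, she could segregate with glgC under a repressed promoter and then induce it. Sequencing glgC and its promoter, checking GlgC protein and confirming salt-dependent growth would show whether the clones retain the intended phenotype.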